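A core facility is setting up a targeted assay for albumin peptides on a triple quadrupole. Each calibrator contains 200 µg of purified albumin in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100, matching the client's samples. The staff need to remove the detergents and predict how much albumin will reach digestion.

Most people would first raise the pH for magnetic bead cleanup, since protocols recommend 7 or above, native albumin tolerates ethanol, and SDS-coated protein should repel carboxylate beads.

Follow the molecules instead. SDS has denatured the albumin, so native solubility no longer applies. Ethanol probably loosens the detergent and aggregates the unfolded chains onto the beads, while concentrated MES screens repulsion. That mechanism is unproven, but this capture, called SP3, should leave under 10% unbound at pH 6.0.

Therefore, mix the unadjusted calibrator with 40 µl of carboxylate magnetic beads at 50 µg/µl for five minutes. Add 400 µl of absolute ethanol, shake for five minutes and separate magnetically for two.

The input mass M is now either bound or dissolved. A supernatant of concentration C and volume V holds CV, so capture equals 1 − CV/M. With 200 µg in roughly 640 µl, 90% capture corresponds to about 0.03 µg/µl. Verify that low concentration against standards containing the same detergents and ethanol. Washing, digestion and elution add further losses, so determine peptide yield separately.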